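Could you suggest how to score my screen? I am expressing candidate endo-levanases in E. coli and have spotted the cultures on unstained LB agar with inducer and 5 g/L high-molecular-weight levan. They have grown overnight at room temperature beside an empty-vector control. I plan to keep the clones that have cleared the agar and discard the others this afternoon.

Keeping only clear halos could throw away very active clones, because partly digested levan can make agar cloudier. Clearing probably requires more extensive digestion.

Keep every clone with either a turbid or a clear zone. Cut plugs from each zone, its border, distant agar and the control. Melt them at 100°C and run silica thin-layer chromatography beside levan and small-sugar standards. An oligosaccharide ladder absent from distant and control plugs supports endo-cleavage. The evidence for these appearances is narrow, so check one plate this way before fixing your scoring rule.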